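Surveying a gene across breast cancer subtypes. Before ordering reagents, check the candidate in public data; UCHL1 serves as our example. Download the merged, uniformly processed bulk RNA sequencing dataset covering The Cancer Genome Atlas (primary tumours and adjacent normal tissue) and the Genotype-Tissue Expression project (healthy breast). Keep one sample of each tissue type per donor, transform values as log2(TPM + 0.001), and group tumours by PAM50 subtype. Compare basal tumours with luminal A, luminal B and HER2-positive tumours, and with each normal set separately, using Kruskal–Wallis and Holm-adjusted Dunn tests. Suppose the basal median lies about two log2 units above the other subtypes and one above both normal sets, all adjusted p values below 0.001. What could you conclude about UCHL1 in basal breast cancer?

Let's follow the transcript from tissue to number. It starts in a mixture of cells, and nerves and some stromal cells make UCHL1 too. Could they explain the basal excess? If they supplied all the signal, we would need roughly four times their contribution in basal tumours as in other subtypes. Basal tumours tend to be rich in carcinoma cells and lymphocytes, so that seems unlikely. Composition matters more against normal breast, which is largely fat and stroma.

Next, the RNA is collected and extracted, leaving the protein behind. Postmortem decay and different handling could shift the healthy-donor values, and uniform computation cannot undo that. However, adjacent tissue gives the same difference, and our subtype comparison stays within one project.

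Finally, reads become TPM, a share of all transcripts, and we take logs. The tiny offset exaggerates differences near zero, but it hardly affects medians above about 0.1 TPM, as we would expect here, and it leaves the ranks unchanged.

We can conclude that UCHL1 mRNA is typically about fourfold higher in basal tumours than in the other subtypes, and about twofold higher than in normal breast tissue. That justifies ordering reagents. It does not establish protein abundance, cellular source or a role in disease, so we would stain sections next.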